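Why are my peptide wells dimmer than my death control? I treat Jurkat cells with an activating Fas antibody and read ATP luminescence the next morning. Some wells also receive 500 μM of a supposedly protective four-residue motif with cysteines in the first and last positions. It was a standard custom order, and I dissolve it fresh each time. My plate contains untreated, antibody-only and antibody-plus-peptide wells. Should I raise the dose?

Low readings like these can appear when the peptide adds its own damage to the antibody's. A standard order has free ends, whereas published peptides are often capped even when written as bare sequences. With terminal cysteines, that difference can turn protection into severe toxicity, so do not increase the dose.

Set your certificate beside the original methods. If yours reads H- and -OH, buy the acetylated, amidated version, marked Ac- and -NH2.

Next, run both versions without antibody from about 10 to 600 μM under your overnight conditions. Expect the uncapped one to fall well below untreated cells at the upper doses. This effect is poorly documented, so your curve has to supply the threshold. Express viability as 100 × (treated − blank)/(untreated − blank), and proceed only where it stays around 90% or higher.

For the rescue test, reduce the capped peptide with dithiothreitol, give the controls equal reductant, and add peptide together with antibody. Read a membrane integrity dye alongside ATP.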